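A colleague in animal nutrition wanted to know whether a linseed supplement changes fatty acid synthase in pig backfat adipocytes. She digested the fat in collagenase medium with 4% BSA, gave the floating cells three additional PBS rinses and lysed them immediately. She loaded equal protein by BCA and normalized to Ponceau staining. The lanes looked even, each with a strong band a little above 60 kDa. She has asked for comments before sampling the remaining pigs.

The most useful change is to drop BSA from the whole isolation, starting with the collagenase medium. That strong band is probably albumin, which rinsing does not dependably remove. Adipocytes supply little protein of their own, and both BCA and Ponceau count the contaminant, so even lanes can conceal unequal cellular loads. Multiply the nominal load by one minus the albumin fraction to get the real one. A lane that is one-third albumin understates the enzyme by about a third.

For the next pig, she should digest half the tissue as before and half without BSA, using 0.05% collagenase I at 37°C for 45–60 minutes. After filtering and washing three times, she should compare yields, lyse and probe for BSA. This check matters because support for unchanged yield is limited and may not extend to pigs.

For existing lysates, actin is the best candidate reference, provided she confirms that it is linear and unaffected by diet. It would not fix false bands near albumin if she later probes for GLUT4.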